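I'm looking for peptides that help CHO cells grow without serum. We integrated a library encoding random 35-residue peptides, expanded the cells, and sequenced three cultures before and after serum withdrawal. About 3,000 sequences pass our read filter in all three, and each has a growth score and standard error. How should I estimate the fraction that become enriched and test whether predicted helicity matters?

The usual calculation divides enriched sequences by all sequences, but this counts mutated copies of one insert as separate trials. Such relatives survive read filters and recur across cultures, and one family can occupy a fifth of a dataset. Measure your redundancy first. Group sequences by single linkage on pairwise mismatches, using a cutoff where the groups stay stable. Keep each family's member with the smallest standard error, then calculate the significantly enriched fraction and its interval from those representatives. Test helicity with a random effect for family.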